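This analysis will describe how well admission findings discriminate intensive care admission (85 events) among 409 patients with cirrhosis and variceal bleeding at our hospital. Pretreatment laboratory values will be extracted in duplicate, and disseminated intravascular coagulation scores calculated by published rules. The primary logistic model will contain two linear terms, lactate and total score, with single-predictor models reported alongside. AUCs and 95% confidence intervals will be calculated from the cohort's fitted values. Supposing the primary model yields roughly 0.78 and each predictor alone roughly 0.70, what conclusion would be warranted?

Logistic regression chooses the coefficients that best fit the patients supplied, so an AUC calculated on those same patients tends to be optimistic. The excess depends on how much freedom the model has to fit noise. Here, two prespecified linear terms are supported by 85 events, about 42 per term, with no variable selection or search for cutoffs. Optimism should be roughly 0.01 or less, well inside a 95% interval of roughly ±0.06. The single-predictor AUCs are essentially unaffected, since fitting merely preserves or reverses each predictor's ranking of patients. Overfitting therefore would not change the reading.

We would conclude that lactate and the coagulation score together discriminate intensive care admission moderately well in this cohort, while each alone discriminates modestly. An AUC of 0.78 means that a randomly chosen patient admitted to intensive care has a higher predicted risk than one not admitted about 78% of the time. The gain of about 0.08 would suggest that the two measures carry complementary information about which of our patients go to intensive care.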